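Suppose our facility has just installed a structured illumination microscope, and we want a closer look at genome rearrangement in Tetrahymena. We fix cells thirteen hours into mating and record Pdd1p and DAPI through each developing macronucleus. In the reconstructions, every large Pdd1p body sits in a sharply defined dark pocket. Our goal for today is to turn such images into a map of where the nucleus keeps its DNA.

Label the DNA with an anti-DNA antibody before you map anything. These heterochromatin bodies give little DAPI signal, yet the antibody lights them up strongly. Your dark pockets are therefore probably rich in DNA, and better resolution only sharpens the misleading picture. Could you just try propidium iodide? We don't know why DAPI fails, so any replacement must first be checked against the antibody.

Choose an antibody that recognizes double-stranded DNA regardless of sequence, from a different host than your anti-Pdd1p. Adjust its dilution and the permeabilization until contrast is stable, and be wary of bright rims, which may mean poor penetration. Check that DNase removes the signal and RNase leaves it.

Now draw the bodies from Pdd1p alone. In single optical sections, divide their background-subtracted intensity by that of the nucleoplasm. Expect more than 1 with the antibody and less than 1 with DAPI, and show both. Then use fluorescence in situ hybridization to confirm that a germline-limited repeat lies inside. This interpretation rests on qualitative imaging, so call your map relative staining.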